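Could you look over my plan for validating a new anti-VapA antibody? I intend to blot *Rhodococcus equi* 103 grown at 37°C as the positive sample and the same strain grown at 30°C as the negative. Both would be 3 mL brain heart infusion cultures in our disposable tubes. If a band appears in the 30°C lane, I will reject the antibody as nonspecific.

Grow that negative in glass, or you could discard a good antibody. Some plastic tubes make this strain produce real VapA at 30°C, and strongly inducing polypropylene boosts the mRNA roughly 70-fold.

Take a glass-grown overnight starter (30°C, pH 7), dilute to OD600 0.1 in 3 mL of broth, and shake in glass at 30°C and 200 rpm for 18 hours. VapA will be undetectable. Accept a plastic lot only after it matches glass on your blots, and judge the antibody against the glass-grown lane.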